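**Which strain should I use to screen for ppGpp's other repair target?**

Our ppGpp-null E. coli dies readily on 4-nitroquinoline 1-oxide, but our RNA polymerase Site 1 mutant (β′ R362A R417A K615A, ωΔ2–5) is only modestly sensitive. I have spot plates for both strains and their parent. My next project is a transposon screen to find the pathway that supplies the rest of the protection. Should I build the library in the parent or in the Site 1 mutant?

**Best answer**

Hold off on the library, because much of the gap you want to explain may come from your allele. It was designed from low-resolution structures and mainly removes phosphate contacts, leaving most of the guanine pocket intact. Residual binding is a plausible, though unproven, reason for its mildness.

First build β′ K615A I619A D622A Q623A with ω intact. This removes guanine packing and recognition along with a backbone contact. Titrate purified wild-type and mutant elongation complexes against 0.1 µM radiolabeled ppGpp, spot onto nitrocellulose, and confirm that wild type binds while the new mutant binds too weakly to fit.

Then repeat your dose series. Expect the pocket mutant to approach ppGpp-null sensitivity, leaving little for a screen to explain. Because this polymerase also pauses less on its own, put the allele into the null background and check that sensitivity does not increase at doses with measurable survival.

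Additional targets may exist, as a small gap persists at low ultraviolet doses. If a reproducible gap remains with your agent, screen in the pocket mutant.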